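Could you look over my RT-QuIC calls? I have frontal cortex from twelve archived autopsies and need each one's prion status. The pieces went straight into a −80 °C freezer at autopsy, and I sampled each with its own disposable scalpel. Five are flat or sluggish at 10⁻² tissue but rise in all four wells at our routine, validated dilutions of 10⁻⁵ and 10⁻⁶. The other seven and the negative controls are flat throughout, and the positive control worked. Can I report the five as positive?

A hasty report would label those five equivocal because their most concentrated wells failed, and that would understate good positive results. Concentrated unfixed brain inhibits RT-QuIC, and dilution relieves the inhibition.

Archived brain does need different handling when it has been formalin-fixed, embedded in paraffin and dewaxed. That material amplifies even at 10⁻² to 10⁻³, probably because the solvents strip out inhibitors, and negatives can react there too. Sectioning can also pass prions between blocks. With such samples I would ask for clean recuts of anything suspect and a separately validated dilution.

Your tissue went directly into the freezer, however. It has met neither dewaxing solvents nor a microtome, so settings devised for paraffin blocks don't apply.

Go ahead under your usual procedure. Confirm that the plate controls meet your acceptance criteria, then apply your established threshold and replicate rule at 10⁻⁵ and 10⁻⁶. On the results you describe, report five as positive and seven as having no detectable seeding activity. Record the poor response at 10⁻² as consistent with ordinary tissue inhibition. You have no reason to resample or revalidate.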